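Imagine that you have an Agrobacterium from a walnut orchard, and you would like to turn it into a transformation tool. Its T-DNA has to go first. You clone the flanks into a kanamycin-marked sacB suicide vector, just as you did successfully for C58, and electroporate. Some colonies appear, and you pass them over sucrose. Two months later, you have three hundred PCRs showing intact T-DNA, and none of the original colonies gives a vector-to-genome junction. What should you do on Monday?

Please don't pick another three hundred. Sucrose finds cells that have lost sacB, and cells that never had it pass that test too. Your vector must integrate before it disappears, and in some strains you never recover that event. No improvement to counterselection will supply it. Plate untransformed cells, and you may find that the kanamycin resistance was there all along. Test spectinomycin while you are at it.

The big change is to let the donor replicate, which should give recombination far more cells and time. Of course, a free plasmid now makes cells resistant too, so we need a way to see which parts they have kept.

Take a pVS1 backbone with no T-DNA borders. Give it two arms, about 1 kb each, from beyond your outermost borders. Between the arms go spectinomycin resistance and sfGFP, bracketed together by FRT sites pointing the same way. Outside go sacB, another resistance gene, and eforRed. Green means cassette, and red means backbone.

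Electroporate, and allow three days at 28°C on 100 µg/mL spectinomycin. Next, grow about eight colonies overnight in separate tubes with no antibiotic. Don't skip that night, because going straight to sucrose can give poor plasmid loss. Then spread them on M9 with spectinomycin and 10% sucrose.

Which colonies do you want? You want the green ones with no red. Restreak them on that medium and wait, since the color takes time. Prove replacement with primers outside both arms.

Now bring in an unstable Flp plasmid. The green should vanish and the amplicon should shrink, leaving one FRT scar. Grow without antibiotics and replica-plate to show that the Flp plasmid has gone. Sequence the genome to check the deletion and the rest of the Ti plasmid. Confirm that the parent makes galls and your strain doesn't, and test delivery separately with a reporter.

Experience with this design is slim, so I can't promise a frequency. Count your own confirmed colonies before scaling up.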